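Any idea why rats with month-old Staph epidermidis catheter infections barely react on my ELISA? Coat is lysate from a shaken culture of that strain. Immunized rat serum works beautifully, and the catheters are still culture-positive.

Your coat is probably missing the biofilm antigens that the infected rats see. Shaken cells express a different mix, and the immunized serum, if raised against broth culture, only shows that those antigens are detectable.

Grow the strain statically on plastic in TSB with 1% glucose for 24 to 48 hours. Scrape and sonicate it, keeping the matrix, since clarifying can discard antigens such as PNAG. Coat at about 5 µg/mL beside your current lysate, and compare infected and sham sera from 1:50.

If both stay weak, the localized infection may simply induce little IgG. Staining bacteria from an explanted catheter with both sera will help you decide. Specific staining means you need a more host-like antigen, such as biofilm grown under iron limitation, while none suggests low titers.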